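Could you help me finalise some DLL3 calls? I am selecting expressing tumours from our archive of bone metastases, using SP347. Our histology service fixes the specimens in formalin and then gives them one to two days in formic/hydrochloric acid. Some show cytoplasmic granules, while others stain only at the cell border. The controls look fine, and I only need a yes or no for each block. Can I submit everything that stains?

Submit only the blocks with granular cytoplasmic staining, with or without membrane staining. Your decalcification can both weaken real DLL3 and make negative cells stain at the membrane, so even a yes-or-no call can be wrong. Routinely processed controls won't show this.

Confirm each block's acid exposure, then report the border-only cases as "indeterminate, possible decalcification artefact". They are not established negatives either. Resolve them on undecalcified or validated, gently decalcified tumour. The evidence is limited to cell lines, but you can check locally by running known negative material through your full process.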